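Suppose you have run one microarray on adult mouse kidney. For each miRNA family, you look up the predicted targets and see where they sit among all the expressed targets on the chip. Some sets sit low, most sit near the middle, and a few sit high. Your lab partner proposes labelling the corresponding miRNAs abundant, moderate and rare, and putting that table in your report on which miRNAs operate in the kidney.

There is only one profile here, so "high" means higher than other genes. That comparison is informative in one direction. Low targets suggest an abundant miRNA, but miRNAs with high targets are not detectably rarer than those in the middle. High sets tend to have long, GC-poor 3′UTRs, so their position may reflect the genes themselves. Test each family for lowered targets with a one-sided Wilcoxon test against all expressed predicted targets. Then give your table two labels: "candidate active" for the low sets, and "no detected repression" for everything else.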